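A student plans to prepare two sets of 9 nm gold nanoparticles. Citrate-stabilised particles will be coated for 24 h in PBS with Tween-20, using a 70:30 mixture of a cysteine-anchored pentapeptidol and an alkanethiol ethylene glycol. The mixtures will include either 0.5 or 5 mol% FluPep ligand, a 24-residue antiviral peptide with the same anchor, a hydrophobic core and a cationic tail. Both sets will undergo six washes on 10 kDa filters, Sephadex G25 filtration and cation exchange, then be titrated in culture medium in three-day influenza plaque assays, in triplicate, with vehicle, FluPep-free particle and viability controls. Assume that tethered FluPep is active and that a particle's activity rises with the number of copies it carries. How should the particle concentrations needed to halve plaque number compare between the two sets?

I'll first estimate what each particle carries. A 9 nm core holds roughly a thousand ligands, suggesting about 5 versus 50 FluPep copies if incorporation follows the mixture. Cation exchange discards peptide-free particles, which could narrow that difference if incorporation is poor, but should not reverse it.

I wonder whether the long, hydrophobic, cationic peptide could loosen the shell, allowing thiol displacement and aggregation in medium. To reverse the ranking, that would have to cancel most of a tenfold loading advantage. Even the richer mixture is 95% protective ligand, and FluPep shares the peptidol's anchor. Coating in PBS and elution with salt would also expose badly protected particles before the assay, so I think a loss that large is unlikely.

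The readout responds to infection spreading through living cells, so toxicity or free peptide could also lower counts. Viability and FluPep-free controls address cell damage and effects of the carrier. Free peptide is subtler because it could track loading, but six washes followed by gel filtration should leave little compared with the active tethered peptide. If tethered FluPep did nothing, I would expect both sets to stay near vehicle counts, and testing a particle-free filtrate would help check carryover.

I expect the 5 mol% set to halve plaque number at a lower particle concentration than the 0.5 mol% set. The gap would be roughly tenfold if activity were proportional to copy number, but may well be only a few-fold, since crowded peptides cannot all engage a target at once.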